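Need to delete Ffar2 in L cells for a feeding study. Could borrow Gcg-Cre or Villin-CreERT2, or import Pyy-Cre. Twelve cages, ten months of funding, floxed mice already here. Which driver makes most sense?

I'd borrow Villin-CreERT2. It's available now, deletes in adults, and spares the islets and brain, which matters for feeding and because beta cells express Ffar2. The catch is that it deletes throughout the intestinal epithelium, so your claim would concern epithelial Ffar2, with hormone measurements linking it to L cells.

1. Cross to your floxed mice now in three or four cages, then cross Cre-positive offspring back to flox/flox. Ask whether the lender has breeding-age males.
2. Use that second generation, born around month four, as your cohort. Only a quarter will be Cre-positive flox/flox, so about 80 pups gives ten per genotype and sex. Genotype before weaning and stagger litters to fit twelve cages.
3. At eight weeks, give tamoxifen, typically 1 mg daily for five days, to knockouts and Cre-negative flox/flox littermates. Wait three weeks, because it disturbs feeding and weight.
4. Study them in months seven to nine, reserving cages for intake measurements. Confirm deletion in ileal and colonic epithelium, as colon can recombine less well, and test propionate-stimulated GLP-1 release in colonic cultures.

Choose Gcg-Cre instead if restriction to L cells within the epithelium is essential, accepting deletion in alpha cells and hindbrain neurons, and first checking that this particular line recombines well in intestine. BAC Gcg-Cre can also recombine in villus core mesenchyme, so look for that in adult reporter sections, and check whether any labelled stroma expresses Ffar2 before attributing a phenotype to L cells. I'd skip Pyy-Cre, since importing could consume three months and it also targets cells outside the gut.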